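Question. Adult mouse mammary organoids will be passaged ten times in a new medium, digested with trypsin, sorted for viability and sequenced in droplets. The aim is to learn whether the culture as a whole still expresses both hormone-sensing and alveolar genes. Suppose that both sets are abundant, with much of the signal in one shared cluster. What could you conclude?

Model answer. RNA left over from the original gland is no concern after ten passages.

The shared cluster does invite thought, because objects taken from a joined sheet are being read as individuals. An unresolved group appears as one member with everyone's properties. In dissociated epithelia, attached neighbours probably explain doublet estimates of up to roughly 30% even after sorting, well beyond the loading-based rate. Naming a new cell type would therefore require testing against a synthetic mixture of its parents.

That error matters only when a conclusion depends on which cell held which transcript, and this question concerns the whole culture. Doublets may well be present, but joining two cells cannot supply transcripts that neither contains. Sum the counts across barcodes as usual, and conclude that the culture still expresses both sets of genes.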